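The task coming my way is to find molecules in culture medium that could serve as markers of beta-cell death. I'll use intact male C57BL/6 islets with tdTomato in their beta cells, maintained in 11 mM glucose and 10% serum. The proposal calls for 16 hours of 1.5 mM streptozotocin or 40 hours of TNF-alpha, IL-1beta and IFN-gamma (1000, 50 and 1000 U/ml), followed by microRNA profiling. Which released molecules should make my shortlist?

Both proposed treatments would fill the medium with material from non-beta cells. That streptozotocin dose kills practically the entire islet, and the cytokines kill about half its cells across both populations. A hit shared by the two could simply mark general cell death.

I'll base discovery on 1 mM streptozotocin, which selectively reduces beta cells over 16 hours, and check it against vehicle, 0.5 and 1.5 mM, all freshly prepared. After saving the supernatant, I'll combine shed cells with dispersed islets and count living beta and non-beta cells using tdTomato, FVS520 and beads. Each count gets divided by its vehicle count. The reporter fades from dying cells, so only survivors can be typed. Cytokine wells get the same analysis.

Will a selective dose guarantee a specific marker? It won't. It establishes which cells are lost, but surviving cells can release microRNAs too. I'll need to check candidates in sorted populations.

I'll shortlist molecules that are enriched in beta cells and rise in the medium at a dose where only beta cells fall.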